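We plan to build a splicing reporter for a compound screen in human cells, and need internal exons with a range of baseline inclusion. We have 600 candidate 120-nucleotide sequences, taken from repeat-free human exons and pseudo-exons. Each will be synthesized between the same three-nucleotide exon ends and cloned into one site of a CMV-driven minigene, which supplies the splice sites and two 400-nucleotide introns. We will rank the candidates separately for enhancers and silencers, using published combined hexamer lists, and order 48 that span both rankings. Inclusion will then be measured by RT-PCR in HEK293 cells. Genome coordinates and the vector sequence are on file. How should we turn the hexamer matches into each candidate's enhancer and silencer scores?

All 600 candidates are 120 nucleotides long and will sit between identical exon ends, splice sites and introns. The straightforward method is to slide a six-base window along each and count enhancer and silencer matches separately. With equal lengths, counts and densities give the same ranking.

Imagining that the 48 came back with inclusion unrelated to those scores, I would first suspect that I had scored something different from what the cell transcribed. Native splice-site strength and genomic flanks cannot be responsible, because they are left behind, so the coordinates add nothing here. The new junctions do create hexamers, but I can capture those within the exon by including the three fixed bases at each end. The remaining vector sequence is shared and should contribute little to differences in rank.

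Overlapping matches might inflate a score, since one purine-rich stretch can hit several listed hexamers. Counting covered bases would soften that, but longer stretches can also offer more binding opportunities, and I expect the two rankings to be broadly similar. Repeat-free candidates make extreme inflation less likely. Position and RNA folding will add scatter, yet I have no sound weights for either, and combined lists provide no common scale of motif strength.

Individual inserts could introduce cryptic splice sites, or stop codons that deplete the included product if the minigene is translated. Those would distort particular measurements without undermining the scoring method. The aim is only to obtain a range of inclusion, which RT-PCR will then measure directly, so a rough predictor is adequate.

I would score each assembled 126-nucleotide exon on the sense strand, counting every matching window among the 121, overlaps included, once for enhancers and once for silencers. Before ordering, I would check the chosen 48 for strong internal splice sites. I am confident that these plain counts are suitable for selection, though they will predict individual inclusion levels only loosely.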